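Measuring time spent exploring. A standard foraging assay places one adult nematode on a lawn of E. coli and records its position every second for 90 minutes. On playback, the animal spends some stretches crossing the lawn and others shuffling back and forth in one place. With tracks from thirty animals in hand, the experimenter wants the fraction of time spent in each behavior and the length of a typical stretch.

Fit a hidden Markov model with Student's t emissions, because Gaussian emissions let a single outlier force a switch, even on log speed. Use five degrees of freedom, share one covariance between states, and fix the switching probability at Δt/τ, where Δt is the frame interval. Start with τ = 86,400 s, then vary and report it. Switches now require sustained evidence. Supply speed and acceleration, transformed by asinh(value/noise), since their correlation marks dwelling. Replace turning angle, which is unreliable at low speed, with a flag for reversals of direction.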